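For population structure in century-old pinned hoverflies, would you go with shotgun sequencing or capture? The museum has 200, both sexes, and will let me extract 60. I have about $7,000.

I would use low-coverage shotgun sequencing, aiming for 2 to 4x per fly, provided there is a reference for your species or a close relative. Check Darwin Tree of Life, which has assembled many hoverflies. That depth is enough for population structure and avoids paying for baits.

As rough figures for doing the bench work yourself, allow $2,500 for extractions and single-stranded libraries, $500 for screening and $3,000 for sequencing, leaving $1,000 for repeats. For a 500 Mb genome with 50 bp inserts and half the reads mapping uniquely, 3x takes about 60 million read pairs per fly. That is 3.6 billion overall, so get quotes early and be prepared to settle nearer 2x. I would reduce depth before dropping individuals.

Choose about 10 to 12 flies from each of five or six localities, keeping collection dates close so that time is not mistaken for geography. Favour females if you need the X, since in XY species they give you two copies. Use males if only they can be identified reliably, and analyse autosomes separately either way. If your species is tiny, bulkier flies, often the females, may give weaker libraries, possibly because they decay longer before drying. That pattern is inconsistent and may not hold in hoverflies, so compare sexes and sizes in your first batch before choosing the rest.

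Start with eight specimens spanning the localities, counting them towards your 60. Use a leg or, if permitted, an overnight whole-body proteinase K soak, followed by purification that retains short fragments. Include blanks, use unique dual indexes and sequence 1 to 2 million reads each to measure endogenous content, insert length and duplication.

Capture becomes the better choice if endogenous DNA is mostly below about 10 to 20%, or the genome is well over 1 Gb. You can enrich the same libraries, although capture cannot rescue low complexity. Without a usable reference, consider hyRAD with probes made from fresh flies.

Analyse genotype likelihoods with ANGSD and PCAngsd, and repeat using only transversions to check that damage is not creating clusters.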